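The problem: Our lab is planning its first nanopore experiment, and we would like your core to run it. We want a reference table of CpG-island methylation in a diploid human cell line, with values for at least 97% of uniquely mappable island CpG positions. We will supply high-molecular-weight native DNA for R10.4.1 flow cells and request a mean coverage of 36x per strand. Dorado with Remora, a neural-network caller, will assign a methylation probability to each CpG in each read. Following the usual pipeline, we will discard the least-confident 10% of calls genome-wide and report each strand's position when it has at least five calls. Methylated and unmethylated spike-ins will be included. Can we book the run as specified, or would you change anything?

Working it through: Let's see how a position could miss your table. With 36 reads per strand and a random tenth discarded, about 32 calls remain, so falling below five would almost never happen. Even an island at half the mean depth would be comfortable. Native DNA avoids PCR dropout in GC-rich sequence, and you have already excluded unmappable positions, so depth looks sufficient.

But the discarded tenth isn't random. The caller works from a current shaped by several neighbouring bases, and every read of one position on one strand presents the same sequence context. If that context is ambiguous, the reads may all score poorly together. Islands, with closely spaced CpGs influencing one another's signals, could contain a disproportionate share of such positions.

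Could that cost three percent? A position at average depth must lose nearly nine calls in ten, which is severe, and I expect most difficult positions to survive. However, islands hold only about seven percent of human CpGs, a figure I know as background. Wiping out three percent of them would take roughly 0.2 percent of all calls, a small part of what you discard. The genome-wide percentage therefore guarantees nothing about your target. Short of dropout, the filter could also skew a value if methylated and unmethylated molecules fail at different rates there.

Would the spike-ins reveal this? They measure accuracy in their own sequence contexts, so they could look excellent while particular human positions vanish. Extra sequencing would be an expensive remedy, since new reads would meet the same filter. The cheap remedy is in the analysis, because an uncertain call still has a probability attached.

So I'd book the sequencing as specified and change how the table is built. We would keep every call's probability and estimate each position's methylation from all its reads, with an uncertainty interval, marking positions where the usual filter would have left fewer than five calls. I'm fairly confident that reaches 97 percent, although the marked values may be imprecise.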